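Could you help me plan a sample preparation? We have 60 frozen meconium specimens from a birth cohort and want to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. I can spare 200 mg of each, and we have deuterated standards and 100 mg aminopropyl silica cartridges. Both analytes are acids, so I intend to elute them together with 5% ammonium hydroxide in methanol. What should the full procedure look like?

The methanol in your eluent will release meconium interferences along with both analytes, however good your standards look. Ammonia in acetonitrile releases EtS while leaving EtG and the interferences bound, and you can then separate those by acid strength.

Homogenize each specimen with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Use fresh solutions, 1 mL each.

1. Condition with methanol, then 1% aqueous formic acid.
2. Load the supernatant, wash with methanol and dry under vacuum for 3 minutes.
3. Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile.
4. Wash the interferences away with 1% formic acid in methanol, then methanol, and dry again. EtG stays bound, although this is only established after step 3.
5. Collect EtG with 3% formic acid in methanol.

Evaporate the fractions separately under nitrogen at 50 °C, since mixing them wet forms ammonium formate, which suppresses the signal. Combine the residues in 100 µL of 0.1% aqueous formic acid and use matrix-matched calibration. Before committing cohort specimens, assay every fraction from spiked meconium.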